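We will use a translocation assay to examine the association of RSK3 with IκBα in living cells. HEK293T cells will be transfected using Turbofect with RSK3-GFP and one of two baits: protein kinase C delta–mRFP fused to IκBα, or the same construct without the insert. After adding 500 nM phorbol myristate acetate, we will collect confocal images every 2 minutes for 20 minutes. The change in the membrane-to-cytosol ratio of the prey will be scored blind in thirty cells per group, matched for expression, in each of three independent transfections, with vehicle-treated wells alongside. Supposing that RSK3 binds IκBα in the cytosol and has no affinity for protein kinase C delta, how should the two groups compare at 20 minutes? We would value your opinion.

I start with what this assay was built for, which is soluble protein pairs that can move freely and remain intact and bound while phorbol ester draws protein kinase C delta to the membrane. IκBα and RSK3 both have cytosolic pools, so they meet the mobility requirement. Any nuclear RSK3 would reduce the available prey without preventing the cytosolic portion from moving.

The method also assumes that the trigger leaves the pair alone, and I am less sure of that for two signalling proteins. Phorbol ester activates RSK through ERK and can promote IκBα degradation. To erase the result, however, it would have to destroy or disengage most of the bait within 20 minutes. Translocation takes only a few minutes, whereas degradation driven by phorbol ester alone is generally slower and incomplete in these cells, and the bait is overexpressed. I would expect some weakening at most, which the two-minute images would reveal. Any movement of RSK3 caused by its own activation should also appear with the empty bait.

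I also wonder whether the tags could create or block the association. GFP and monomeric RFP have no appreciable affinity for each other, and both groups contain the same tags, so tag-driven recruitment would not be specific to the insert. Steric blocking would require a fusion to cover the binding surface, and nothing given points to that.

At 20 minutes, I therefore expect both red baits to be enriched at the plasma membrane, but RSK3-GFP to follow substantially only when the bait carries IκBα. That group should show a clearly greater rise in the prey's membrane-to-cytosol ratio, while the empty-bait group and vehicle wells stay near baseline. The difference would support association in living cells, although it would not by itself prove direct contact.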